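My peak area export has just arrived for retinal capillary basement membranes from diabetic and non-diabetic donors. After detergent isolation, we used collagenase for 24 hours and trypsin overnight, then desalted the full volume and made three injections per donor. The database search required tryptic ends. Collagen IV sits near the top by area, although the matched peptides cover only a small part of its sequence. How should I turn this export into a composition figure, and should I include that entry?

Include it, because a high rank is what this preparation should give. Judging by coverage would mislead you. Collagenase makes much of the helix invisible to your search, but the resistant NC1 ends were retained when you desalted the full volume. Their peptides are the likely source of the large area. That remains unproven, so map your strongest peptides onto the chains to see whether it fits.

For the figure, drop the cellular proteins and total the matrix areas in each injection. Divide each protein's area by that total and multiply by 100. Average the injections within each donor, then plot individual chains and summed families.

In either donor group, combined collagen IV somewhere around 13–21% would be unsurprising, and laminin may still exceed it. Divide α1 area by α2 area as a rough check, expecting about two and using your replicate spread to judge departures. An undetected α5 chain would not establish an unusual trimer.

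Label the axis as percent of matrix peak area, since you have no absolute standards to establish mass.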